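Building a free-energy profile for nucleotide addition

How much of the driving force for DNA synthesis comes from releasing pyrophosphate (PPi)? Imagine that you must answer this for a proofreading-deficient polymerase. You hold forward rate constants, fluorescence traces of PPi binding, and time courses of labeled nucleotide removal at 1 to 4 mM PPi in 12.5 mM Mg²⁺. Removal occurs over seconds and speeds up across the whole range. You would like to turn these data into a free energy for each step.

The profile will be only as reliable as the reverse constants, and these data do not yet define them. Well below saturation, k = kmax[PPi]/(Kd,app + [PPi]) mainly fixes the ratio kmax/Kd,app. Very different energy profiles can therefore fit equally well. The missing information lies above the Mg-PPi solubility limit of about 5 mM, which you can exceed for the roughly 30 seconds that precipitation takes.

1. Show that PPi binding requires metal, then combine PPi with the enzyme and labeled DNA without Mg²⁺.
2. Initiate with Mg²⁺ plus about 20 µM of the corresponding unlabeled dNTP, which suppresses label reuse and continued primer shortening.
3. Raise PPi toward twice Kd,app. Use a turbidity blank to make sure several half-lives precede clouding. With a six-second half-life, twenty seconds captures about 90% of the reaction. If clouding comes first, this approach will not work.
4. Require single-exponential traces and a hyperbolic concentration dependence. Suspect precipitate when late points stall, and test extra Mg²⁺ when early rates fall or PPi exceeds total Mg²⁺.
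5. Apply no metal-occupancy factor if another step limits the rate. Slow nucleotide release can mask a moderate slowing of chemistry, even with PPi almost equal to Mg²⁺. A needless threefold change in an equilibrium constant shifts its free energy by nearly 3 kJ/mol.
6. Fit the forward, reverse and binding data together, with an explicit translocation step. PPi binds productively only to the pretranslocated complex, so Kd,app can be several times the intrinsic Kd. A binding signal that grows larger but slower with added PPi indicates this conformational selection.
7. Convert each fitted equilibrium constant using ΔG° = −RT ln K. For PPi release, K is the intrinsic Kd divided by the 1 M standard concentration.

This procedure has been established for just one enzyme, buffer and temperature. State that free Mg²⁺ was uncontrolled, and repeat the highest point with more metal to see whether depletion affects your profile.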